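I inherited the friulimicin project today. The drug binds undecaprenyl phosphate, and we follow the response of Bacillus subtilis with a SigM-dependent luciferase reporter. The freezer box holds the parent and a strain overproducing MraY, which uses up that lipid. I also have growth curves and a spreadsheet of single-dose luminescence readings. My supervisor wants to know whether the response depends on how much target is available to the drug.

My first instinct is to look for less light in the overproducer. But pushing an enzyme could disturb the whole pathway, and I could lose half the signal nonspecifically with healthy-looking cultures. A catalytically dead MraY wouldn't settle that.

What would target dependence predict? Complex is roughly [drug][target]/Kd at low occupancy, so extra target should lower the half-maximal dose, EC50. Accumulation may be my better bet. MraY is essential, so I'll try a partial knockdown, though the pool may refuse to move.

I'll run subinhibitory titrations, including zero drug, and read light per OD at an early steady state. After inspecting raw plateaus, I'll rescale each curve from 0 to 100 and compare shared and separate EC50 fits by F test.

Above all, I need the same curves for vancomycin, which activates SigM through another target, and for a second envelope sensor. Only a shift confined to friulimicin would persuade me. Other groups' results with this approach are mixed, so I must check that restoring MraY reverses it and that it survives without SigM autoregulation.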